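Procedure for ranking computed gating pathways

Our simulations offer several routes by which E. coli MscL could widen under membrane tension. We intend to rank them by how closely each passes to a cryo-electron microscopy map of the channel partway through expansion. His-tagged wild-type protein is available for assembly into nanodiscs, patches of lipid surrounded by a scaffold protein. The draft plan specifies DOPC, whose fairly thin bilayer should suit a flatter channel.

A ranking made from the draft plan would score every pathway against its starting point. E. coli MscL is closed in DOPC nanodiscs, as it is in DMPC ones. The lipid that moves it into flattened, partly expanded states in discs is the long, saturated DSPC.

1. Make DSPC the test lipid and DOPC the control. This choice matters most, because processing cannot recover a state that the sample lacks.
2. Solubilize each in pH 7.5 buffer containing 50 mM sodium phosphate, 300 mM NaCl, 20 mM sodium cholate and 0.05% dodecyl maltoside. The detergents let lipid and protein mix.
3. Bring channel, untagged MSP1D1 scaffold and lipid together in 1:1:80 molar proportions. After 40 minutes at room temperature, leave them on Bio-Beads overnight at 4 °C. Discs form as the beads absorb detergent.
4. Purify by nickel affinity. Only the channel is tagged, so empty discs wash away.
5. Record a small dataset from each sample and average the side views. Continue if DSPC alone looks flattened. Two closed samples call for another route, such as lipid extraction with cyclodextrin. Poor averages or two flattened samples call for a check of the discs.
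6. Repeat that comparison if you warm the assembly or add lipid for better yield, since it is uncertain what drives the expansion. Should flattening vanish, try the original conditions first.
7. Collect a large DSPC dataset and classify it, because the extent of expansion varies. In the best-resolved state, the membrane-spanning region loses roughly a third of its height, and the pore width fits partial conduction, well short of full opening.
8. Score helix positions and tilts, as side chains can remain unresolved after tens of thousands of movies. Rank the pathways by how well their intermediate frames fit the DSPC map.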